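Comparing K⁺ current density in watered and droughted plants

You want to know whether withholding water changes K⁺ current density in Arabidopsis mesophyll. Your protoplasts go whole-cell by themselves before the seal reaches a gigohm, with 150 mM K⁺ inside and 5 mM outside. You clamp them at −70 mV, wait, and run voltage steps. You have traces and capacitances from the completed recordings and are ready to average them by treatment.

Averaging now could report cell deterioration as a drought effect. In protoplasts that open before sealing tightly, negative holding often provokes a rising inward current that ends in cell loss, so even completed recordings may have been drifting.

Inspect their baselines, then record both treatments using a 0 mV command from contact onward, including 20–30 seconds between sweeps. Let the current decline and steady, usually within ten minutes. K⁺ channels stay open there, so omit ordinary leak subtraction. Support for this remedy comes from one laboratory, so track survival yourself.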